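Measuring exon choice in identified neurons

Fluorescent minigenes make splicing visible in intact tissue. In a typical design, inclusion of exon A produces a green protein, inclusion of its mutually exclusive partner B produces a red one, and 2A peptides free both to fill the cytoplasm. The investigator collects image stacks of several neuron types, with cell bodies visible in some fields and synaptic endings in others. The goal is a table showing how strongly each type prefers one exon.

A table that pools all these fields can report differences between cell types that are really differences between compartments. Even freely diffusing fluorophores need not keep one ratio throughout a neuron. In larval fly motor neurons, the dominant exon of a mutually exclusive pair can appear more dominant in terminals than in somata. Predict that direction, but use two-sided tests, because support comes from a single gene and a skippable exon may show no shift. There is no general conversion factor.

First, build the reporter in both color assignments. The upstream fluorophore must contain no stop codons when read out of frame, which permits EGFP and mRFP1 but excludes TagRFP-T.

Second, image somata and terminals of identified neurons with each construct. Hold settings constant and avoid mRFP1 aggregates.

Third, calibrate each compartment on its own. Define R1 as red/green when B is red and R2 as green/red when B is green. The molar B:A reporter ratio is sqrt(R1 × R2). The relative detection efficiency of red is sqrt(R1/R2), which should be stable across cell types. Scatter of roughly a fifth is attainable in terminals. Give each compartment its own column, and compare types only within a column.

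Fourth, calculate D = log2[(terminal B/A)/(somatic B/A)] for each construct, with animals as replicates. An exon-linked shift retains its sign after the swap, whereas a color artifact changes sign. The mean of the two values estimates the color-independent shift, and half their difference estimates the color effect.

Fifth, repeat with sparser expression and different background estimates. Stray light from adjacent somata and errors in the dim channel can bias both constructs alike.

Finally, limit your claims. The cause of the shift is unknown, and accumulated soluble fluorophores establish neither native isoform proportions nor their locations. Those require endogenous RNA measurements or isoform-specific tags.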